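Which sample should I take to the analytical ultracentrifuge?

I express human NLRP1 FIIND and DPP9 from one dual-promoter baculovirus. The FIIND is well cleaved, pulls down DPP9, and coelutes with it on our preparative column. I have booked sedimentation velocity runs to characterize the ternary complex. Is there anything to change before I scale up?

Best answer: Yes, also express SUMO fused directly to UPA at residue 1213. Cellular proteases will remove SUMO, supplying the free UPA that the ternary complex requires. Cleaved FIIND holds together too tightly to provide enough. Your pull-down and coelution can reflect weak binary binding, which falls apart on dilution and leaves DPP9 dimer, whichever instrument you use.

Spin preparations made with and without SUMO–UPA, looking for a UPA-dependent species near 250–265 kDa, versus 200 kDa for bare dimer. Results differ between labs, so let that control decide.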